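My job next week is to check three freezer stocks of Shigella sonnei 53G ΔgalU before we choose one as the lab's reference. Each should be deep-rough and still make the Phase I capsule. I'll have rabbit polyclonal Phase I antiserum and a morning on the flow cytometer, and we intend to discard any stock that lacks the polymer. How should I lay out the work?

The costly mistake would be throwing out a good stock. Stained alive, this strain comes up dim and inconsistent even when it makes capsule, so a low reading couldn't justify that. My instinct is to spare the polymer's amino groups from formaldehyde, but fixed cells in fact bind this serum strongly, and fixed cells without polymer stay negative. The order is crucial, since fixing after the antibodies rescues nothing.

So the real work starts the day before. I'll collect each culture at OD600 0.5 and take it, unwashed, to 2 × 10^7 CFU/mL in 0.5% formalin in PBS. The tubes will rock overnight at room temperature.

Next morning I'll wash, give them 1:5000 antiserum for an hour at 4°C, wash in PBS with 1% BSA, and add fluorescent secondary for an hour on ice. After another wash, they get 20 minutes on ice in 4% formalin in PBS. I'll subtract the secondary-only mean from each sample's mean, with a polymer-negative strain and an unrelated serum alongside.

I'll judge all three stocks on cells fixed first.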